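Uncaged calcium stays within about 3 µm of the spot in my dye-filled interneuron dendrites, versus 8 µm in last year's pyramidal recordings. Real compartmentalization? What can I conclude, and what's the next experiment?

It is plausible, since aspiny interneuron dendrites can confine calcium to a few micrometres, but for now you can only conclude that the fluorescence signal is narrower under these conditions. Mobile indicator carries calcium along the dendrite and the cage is itself a chelator, so differences in dye, cage, loading time, flash strength or temperature since last year could produce the gap.

First reanalyse both datasets, fitting the spatial width at matched times after the flash. Distance above a threshold makes smaller signals look more confined, while dye saturation broadens profiles.

Next, record both cell types interleaved, with matched dendritic diameters and the same internal, for example 100 to 200 µM Fluo-5F plus Alexa 594 and your cage. Load for at least 20 minutes, take line scans, and plot profile variance against time. The slope is twice the apparent diffusion coefficient. If the difference survives:

- Slower spread with smaller, longer transients suggests stronger endogenous buffering, my best bet. Test it by varying indicator concentration and extrapolating to zero added buffer, counting the cage too.
- Similar diffusion with faster decay suggests clearance, or a slow buffer such as parvalbumin. Cyclopiazonic acid at 30 µM tests uptake into stores.
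- Slower spread of an inert tracer, such as uncaged fluorescein, would indicate a physical restriction.

Either of the first two would support functional compartmentalization without any anatomical barrier.

An attached pipette washes out native buffers and keeps supplying fresh cage, which may alter spread nearby, so uncage at matched distances from it. If spread looks weaker toward the pipette, check in unpatched cells loaded with the AM esters of cage and dye.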